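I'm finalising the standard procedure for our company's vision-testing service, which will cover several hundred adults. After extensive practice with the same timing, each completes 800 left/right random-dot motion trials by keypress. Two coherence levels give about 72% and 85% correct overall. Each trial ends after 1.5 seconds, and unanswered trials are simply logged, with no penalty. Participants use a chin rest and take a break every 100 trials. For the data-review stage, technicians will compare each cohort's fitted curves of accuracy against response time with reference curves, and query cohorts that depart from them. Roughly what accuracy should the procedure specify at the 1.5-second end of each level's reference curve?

The coherence levels set average accuracy, but 72% and 85% mostly describe responses made well before the cutoff. If people accumulated evidence to a fixed criterion at a constant average rate, the curves would be flat at those values. Fluctuating attention and stimulus quality would put more weak trials among the slow responses, giving a decline that still ended above chance, with the easier level on top.

The cutoff does more than end the trial, though. With extensive practice, it teaches people how long they have. They can then accept progressively less evidence as time runs out. Someone still undecided just before 1.5 seconds has accumulated little net evidence, and if the criterion has shrunk to almost nothing, the response is nearly a guess at either coherence. Easier trials reach that point less often, but fare little better once there.

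Does the absence of a penalty prevent this? In principle, people could keep their standards and let trials expire. But an unanswered trial can never be correct, a guess succeeds half the time, and people asked to choose generally treat failing to answer as failure. I expect practised participants to beat the clock anyway, though results differ between laboratories on whether people relax their criterion this way.

The chin rest steadies viewing distance and the breaks limit fatigue, and neither removes that urgency. Keypress delays blur the relationship between decision time and recorded time, which could leave the endpoint slightly above chance. Late responses will also be scarce, so even with 800 trials each, the fitted endpoint will be less certain than the middle of the curve.

I'll specify about 50% correct at 1.5 seconds for both coherence levels. I'm fairly confident that both curves will fall close to chance, though less sure of the last few percentage points. Technicians should query an endpoint only when it departs clearly beyond the fit's uncertainty.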